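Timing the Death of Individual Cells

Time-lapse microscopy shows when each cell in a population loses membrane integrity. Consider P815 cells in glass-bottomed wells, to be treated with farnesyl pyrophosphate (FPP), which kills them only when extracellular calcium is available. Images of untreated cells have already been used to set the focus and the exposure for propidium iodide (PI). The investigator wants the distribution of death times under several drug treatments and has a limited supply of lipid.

Give the cells FPP first and calcium last. Ordinary imaging buffers seem suitable because they supply calcium, but FPP can precipitate in them, probably lowering the dose delivered. A calcium-free stock does not prevent this in the well. With saline and delayed calcium, expect to need around 10 µg/mL, compared with 30–60 µg/mL in Tyrode's buffer.

1. Wash the cells twice in calcium-free PBS and resuspend them in 0.9% NaCl with 2.5 µg/mL PI. Keep potassium low, because high concentrations delay or block death.
2. Dispense 80 µL per well, at a density that keeps individual cells distinguishable. Allow 20–30 minutes with any test drugs, then take baseline images.
3. Mix in 20 µL of 5× FPP in saline. Begin with final doses of 6, 9, 12, 18 and 30 µg/mL, since the response is steep.
4. Wait 10 minutes without calcium. The number of stained nuclei should remain steady.
5. Add 2 µL of 100 mM CaCl₂ to reach 2 mM, and mix gently. Stagger additions so that every well has the same delay.
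6. Image immediately and about every 30 seconds for an hour. Measure each cell's time to PI entry from the calcium addition, excluding cells stained at baseline.

Use the lowest dose that responds reproducibly. Include FPP-only and calcium-only wells, neither of which should gain staining, and look for precipitate in bright field. Triphenylphosphine oxide at 100 µM provides a protective control. Confirm that protective drugs do not merely chelate calcium.

The explanation for the saving is unproven, because saline and Tyrode's differ in other ingredients too. Check it by running both addition orders in saline, and retitrate for any new cell type. If the aim is to estimate potency in tissue, keep calcium present throughout.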